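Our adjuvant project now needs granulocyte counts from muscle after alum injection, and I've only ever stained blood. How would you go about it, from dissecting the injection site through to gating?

I'd digest the whole injected muscle and count by flow with beads. The staining is much like blood, with more debris.

1. Inject a defined muscle, such as 50 µL into quadriceps, and include PBS-injected controls. Harvesting at 24 hours usually catches neutrophils, with eosinophils prominent over the following days.
2. Perfuse with PBS, remove the muscle and weigh it. Keep the pale alum deposit, because many cells cling to it.
3. Mince finely and shake for 45 minutes at 37°C in 2 to 3 mL RPMI containing 2 mg/mL collagenase D and 0.1 mg/mL DNase I.
4. Quench with cold buffer containing serum and EDTA, strain at 70 µm and spin at 400 g for five minutes.
5. Apply viability dye and Fc block, then stain CD45, CD11b, Ly6G, Siglec-F and Ly6C for 25 minutes on ice.
6. Wash, refilter and add well-mixed counting beads.
7. Gate live CD45-positive singlets, then CD11b-positive cells. Neutrophils are Ly6G-high and Ly6C-intermediate, and eosinophils are Siglec-F-positive with high side scatter. Report cells per muscle, since oedema distorts counts per gram.

Practise on a spare mouse, using dye to locate the injection and blood to guide your gates. If yield is poor, mince more finely or try collagenase II. Save Percoll for unmanageable debris, because it loses granulocytes.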